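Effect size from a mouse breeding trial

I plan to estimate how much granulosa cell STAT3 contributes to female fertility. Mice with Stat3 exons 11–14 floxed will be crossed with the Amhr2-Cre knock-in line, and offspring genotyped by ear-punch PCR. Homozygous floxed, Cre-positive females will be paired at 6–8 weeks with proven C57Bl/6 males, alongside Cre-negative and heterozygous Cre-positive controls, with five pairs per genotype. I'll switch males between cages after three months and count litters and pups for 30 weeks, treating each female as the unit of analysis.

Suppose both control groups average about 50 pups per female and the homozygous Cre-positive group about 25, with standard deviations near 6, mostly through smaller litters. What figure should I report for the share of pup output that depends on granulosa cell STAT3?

Amhr2-Cre deletes floxed genes wherever Amhr2 has been expressed. That includes granulosa cells, but also the Müllerian duct mesenchyme that forms the uterine stroma, myometrium and oviduct wall. Your homozygous females will therefore lose STAT3 in parts of the reproductive tract as well as the ovary.

That matters for this gene, because uterine stromal STAT3 supports decidualisation and placental development. Fewer ovulated eggs and more embryos lost in the uterus both produce smaller litters, and pup counts cannot distinguish them. The heterozygous controls account for carrying the Cre knock-in, and switching males accounts for sire effects, but neither locates the defect.

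You therefore cannot report any figure for the granulosa cell share. You can report that Amhr2-Cre-mediated Stat3 deletion reduced output by about 50%, or 25 pups per female over 30 weeks, with a rough 95% confidence interval of 16–34 pups against either control group. The granulosa contribution could be zero. Nor is 50% an upper limit, since this Cre can leave some granulosa cells unrecombined.

To locate the loss, count corpora lutea, fertilised eggs, implantation sites and mid-gestation resorptions after timed matings, and check deletion in both tissues. Transferring wild-type embryos into mutant females tests their ability to carry a pregnancy, with progesterone measured to check luteal support. Grafting mutant or control ovaries into ovariectomised control hosts would estimate the ovarian contribution most directly.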